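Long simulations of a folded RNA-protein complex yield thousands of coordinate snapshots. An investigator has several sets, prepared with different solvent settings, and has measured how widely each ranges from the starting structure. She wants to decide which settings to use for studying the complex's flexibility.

Snapshots reflect competition between internal contacts and contacts with water. If water wins too easily, structure loosens. Since RMSD = √(mean squared atomic displacement), both damage and useful sampling raise it, so the widest range cannot identify the best model.

This imbalance may explain why polarizable O3P can disorganize proteins with ff19SB/OL3, though that is untested. Therefore, measure protein RMSD separately and inspect loops, termini and metals. Run production with fixed charges, and because OPC can fail late, track interface and RNA tertiary contacts throughout against ff14SB/OL3 in SPC/E.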